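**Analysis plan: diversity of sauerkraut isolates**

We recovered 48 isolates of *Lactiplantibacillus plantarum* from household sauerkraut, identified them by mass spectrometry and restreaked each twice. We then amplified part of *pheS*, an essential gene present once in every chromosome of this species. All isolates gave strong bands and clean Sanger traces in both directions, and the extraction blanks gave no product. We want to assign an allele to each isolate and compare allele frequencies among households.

Endpoint PCR can produce a readable amplicon from a minute amount of template. This matters when the question is whether an isolate from a mixed community has a gene at all. In a noncarrier, stray DNA faces no competing target and can yield a convincing sequence even after restreaking. Such claims need copies per genome from qPCR, or a genome sequence.

Here, every isolate supplies its own *pheS* at one copy per chromosome. That template overwhelms any trace from a neighbour, so the Sanger read represents the isolate. We will therefore use ordinary sequence typing without an abundance assay.

1. We will trim primers and poor-quality ends, then build a consensus from each pair of reads.
2. We will align the consensuses over the same region and inspect every variable position in the chromatograms.
3. Each distinct sequence will receive an allele number.
4. We will tabulate allele counts and proportions by household, treating the household as the sampling unit because isolates from one jar may be clones.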